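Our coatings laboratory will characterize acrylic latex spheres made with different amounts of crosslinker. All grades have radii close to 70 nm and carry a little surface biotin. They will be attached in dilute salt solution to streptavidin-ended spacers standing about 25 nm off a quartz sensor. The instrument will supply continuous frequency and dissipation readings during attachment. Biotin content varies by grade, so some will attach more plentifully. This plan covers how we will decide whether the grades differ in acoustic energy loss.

Grades will be compared through a power-law fit, because loss per hertz depends on how much latex is present. Spheres held clear of a sensor influence their neighbors through the surrounding water down to very low coverage. Frequency shift remains proportional to the number attached, while dissipation rises as approximately that number to the power 0.85. A grade attaching one tenth as well would thus show a ΔD/|Δf| about 40% higher with no change in the polymer. A zero-coverage intercept would also depend on loading, so we will reserve that procedure for latex adsorbed without spacers.

**Prepare the traces.** Hold the spacer, solution, overtone and frequency normalization constant, working near 35 MHz. Subtract the values recorded just before attachment from both channels. Select the attachment phase, omitting early readings comparable to noise or drift, and bin it so the final level carries no extra weight.

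**Test the exponent.** Regress log ΔD on log |Δf| separately for each trace, looking for linearity and a slope around 0.85. The scaling is best supported for radii of 25–100 nm, area coverages of about 0.03–0.5 and gaps above roughly 10 nm. Its experimental support comes from vesicles, so this test matters for latex.

**Calculate the index.** Fix one β for every grade, choosing 0.85 unless the slopes agree on something else. Compute a = exp[mean(ln ΔD − β ln |Δf|)]. This is the number to compare.

**Validate it.** Plot ΔD/|Δf|^β against |Δf|, which should give a horizontal line. Repeat the calculation using only shifts that every grade reaches, and confirm that a holds. Grades with different exponents have incomparable prefactors, in which case read off ΔD at an identical |Δf|.

**Report it.** List a with its exponent, units and fitting interval. Higher values indicate more loss for a given frequency shift. The index is not a material constant, and swelling can increase it through size, so measure radii in the running solution before crediting crosslink stiffness.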